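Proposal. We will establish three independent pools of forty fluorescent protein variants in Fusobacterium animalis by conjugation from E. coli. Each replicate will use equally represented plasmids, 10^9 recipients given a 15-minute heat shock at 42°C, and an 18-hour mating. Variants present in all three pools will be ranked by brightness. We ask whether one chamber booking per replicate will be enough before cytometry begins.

Review. Both the timetable and the analysis rest on many uncommon transfers, assisted by a treatment developed in other species. Such treatments are specific to the organism. When one is ineffective and cells are few, each replicate captures a different random subset, and requiring presence in all of them compounds the loss.

Here the heat shock should be assumed to add nothing, since it has shown no significant benefit in F. animalis. Untreated recipients yield 10^-8 to 10^-7 transconjugants each, so a pool would have only 10 to 100 founders. At the lower end, probably no variant would appear in all three. You would have little to rank, and might call the variants unstable.

Please substitute 12% ethanol for 15 minutes, applied to the recipient and washed away before the donor is added. The expected improvement is about fourfold, but it comes from one strain and its basis is unknown. Book a pilot first, splitting several cultures into treated and untreated portions. Record survival and total colonies, because killing recipients can flatter a per-recipient figure.

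Then size each replicate for at least 40 × ln(800), about 270, independent transconjugants. That requires 2.7 to 27 billion untreated recipients, or roughly a quarter of that if the pilot confirms the gain. Reserve the cytometer once genotyping shows complete pools.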